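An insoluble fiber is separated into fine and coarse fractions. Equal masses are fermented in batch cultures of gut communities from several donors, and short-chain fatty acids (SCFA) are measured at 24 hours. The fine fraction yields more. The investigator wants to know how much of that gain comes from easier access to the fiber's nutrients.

Write each yield, approximately, as donor baseline + N + P, where N comes from consuming the fiber and P from the presence of particles. Subtracting within a donor gives:

fine − coarse ≈ ΔN + ΔP.

Reading this as nutrient access assumes that ΔP is zero. Yet non-nutritive particles can raise SCFA modestly, and more as diameter falls, even after 24 hours in 5% glucose.

Estimating ΔP requires particles for which N is zero, such as washed glass beads. However, P can appear only when something is fermenting. Therefore, supply equal glucose to bead tubes and particle-free controls. Use both fiber sizes, several masses spanning 0 to 500 mg per 2 mL, and the same five or more donors. Fit SCFA ~ bead size + bead mass + (1 | donor).

If P depends on surface, the materials should be compared at similar area, which for spheres is 6 × mass / (density × diameter). Then:

ΔN ≈ fiber gap − bead gap.

This remains approximate, since area matching is untested and carbon supply, shape and chemistry differ. Evidence across laboratories is mixed, so verify that your bead effect rises with mass and falls with diameter.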